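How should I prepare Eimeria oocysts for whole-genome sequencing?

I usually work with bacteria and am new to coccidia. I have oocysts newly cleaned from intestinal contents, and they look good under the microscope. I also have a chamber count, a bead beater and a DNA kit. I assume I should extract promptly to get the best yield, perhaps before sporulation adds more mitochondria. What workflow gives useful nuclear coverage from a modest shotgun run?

The most valuable step is to store the oocysts for about five weeks before extracting. Fresh preparations give plenty of DNA, yet almost none may belong to the parasite. Host and bacterial DNA probably persists through cleaning and then degrades slowly. Aging can turn a fraction of 1× into several-fold coverage, and stopping when sporulation ends forfeits most of that benefit.

You need not race the mitochondria. Sporulation takes each oocyst from two nuclear genomes to eight, which at least keeps pace with the organelles.

1. Put the cleaned oocysts into 2% potassium dichromate today, with agitation at about 21°C.

2. Examine them on day three, when around 90% should have sporulated.

3. Maintain those conditions until week five. Under a deadline, a little over two weeks may give about two-thirds as much coverage. Keep them out of the freezer, which should preserve the contaminants.

4. Wash off the dichromate. Bleaching now is reasonable, but do not count on it as a substitute for waiting.

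5. Beat with 0.5 mm glass beads, trying three 30-second bursts first, and purify the DNA.

6. Compare your yield with your count. A million oocysts contain about 0.5 µg if sporulated or 0.12 µg if not. Much more points to foreign DNA, however good the absorbance ratios look.

7. Predict depth by multiplying reads, trimmed length and the nuclear fraction from a shallow pilot, then dividing by about 53 Mb for E. tenella. Without a pilot, allow 15 million reads for roughly 9×.

8. After sequencing, check the mapped share and classify the rest.

This advice has a slim basis in E. tenella, and the mechanism is unproven. Longer storage and refrigeration are untested. To find your own endpoint, extract a little each week and proceed once qPCR shows steady parasite nuclear copies per nanogram. Demonstrably pure preparations may gain little, and aging is unsuitable if you need unsporulated or tissue stages.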